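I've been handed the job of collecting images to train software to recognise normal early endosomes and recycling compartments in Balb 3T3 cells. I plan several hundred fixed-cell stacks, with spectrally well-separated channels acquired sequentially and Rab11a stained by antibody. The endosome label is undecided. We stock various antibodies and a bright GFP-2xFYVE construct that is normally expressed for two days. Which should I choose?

Bleed-through is the obvious fear, but separated, sequential channels should deal with that. I'm more struck that one option acts inside every cell before fixation. When a measuring agent touches a running process, even the reference samples are treated samples. Bafilomycin does this in autophagy assays: added to block degradation, it also raises an initiation signal, probably through reactive oxygen species.

Here the construct would sequester PI3P and cut supply to the recycling compartment. The software would learn that swollen endosomes and scattered Rab11a are normal, and might flag healthy cells.

Expressed PI3P probes can remove the pericentriolar cluster just as Vps34 inhibitors do. I couldn't rescue the collection by keeping dim cells, which can also be affected, or by checking transferrin release, which stays normal. I'll therefore use untransfected cells and stain endogenous EEA1 after fixation, adding γ-tubulin to locate centrosomes. I'll also keep cells whose cluster sits beneath the nucleus, roughly one in five, since they belong in a normal training set.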